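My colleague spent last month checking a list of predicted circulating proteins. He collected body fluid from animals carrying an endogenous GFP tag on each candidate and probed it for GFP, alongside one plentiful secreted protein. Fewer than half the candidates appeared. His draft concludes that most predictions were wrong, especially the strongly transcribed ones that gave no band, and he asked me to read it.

The conclusion is premature, because this assay can overlook half or more of proteins that really circulate. One plentiful control cannot measure that loss. He should put five or more established circulating proteins, similarly tagged and varied in abundance, size and processing, through the same procedure. The share that stays invisible estimates his false-negative rate, albeit loosely. If candidates appear about as often as these controls, his list may be sound. If they appear far less often, he should suspect the list or overly easy controls. Strong transcription does not guarantee a band, so each blank should read "not detected, inconclusive."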